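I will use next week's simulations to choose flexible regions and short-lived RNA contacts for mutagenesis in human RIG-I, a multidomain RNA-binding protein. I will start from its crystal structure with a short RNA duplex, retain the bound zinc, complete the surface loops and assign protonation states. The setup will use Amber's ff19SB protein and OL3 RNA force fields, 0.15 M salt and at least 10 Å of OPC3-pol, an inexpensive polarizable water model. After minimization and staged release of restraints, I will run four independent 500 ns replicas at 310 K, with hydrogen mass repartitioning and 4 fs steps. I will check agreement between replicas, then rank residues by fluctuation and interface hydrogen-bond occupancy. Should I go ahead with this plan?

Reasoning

The ranking will favour whatever moves most or loses contact soonest, so anything that artificially loosens the complex would feed directly into our mutant list. The 4 fs step is unlikely to do that, since repartitioning slows the fastest hydrogen motions and OPC3-pol is designed to tolerate such steps. Sampling is a limitation, because 500 ns will miss slow domain rearrangements, but four replicas should reasonably capture local fluctuations and contacts lasting nanoseconds. The 10 Å water margin gives at least 20 Å between periodic copies initially, which is modest but workable while the complex stays compact.

The choice of water needs more thought. The usual partner for ff19SB is four-point OPC, and OPC3-pol is a different model despite the similar name. Every hydrogen bond or salt bridge at the interface competes with hydration of its two partners. If water can polarize near a phosphate or lysine while the protein and RNA charges remain fixed, that competition may shift towards the separated, hydrated state. RIG-I grips RNA through many such polar contacts, using domains joined by flexible linkers, so a small bias per contact could add up to lifted loops, separating domains or partial release of the duplex.

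Would agreement between replicas expose this? All four share the same energy function, so they could loosen in the same way and agree very well. Staged release of restraints would ease initial strain but leave that bias intact. We would then see high fluctuations and low occupancies, exactly the features we are selecting, and could spend months mutating contacts that are really stable.

We should change the water to standard OPC before running, and keep the rest of the plan. Artificial loosening with OPC3-pol is not certain, but it is a credible risk, and we are fairly confident that OPC is the safer basis for choosing mutations. Before ranking residues, we should confirm that each replica retains its domain packing and bound RNA.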